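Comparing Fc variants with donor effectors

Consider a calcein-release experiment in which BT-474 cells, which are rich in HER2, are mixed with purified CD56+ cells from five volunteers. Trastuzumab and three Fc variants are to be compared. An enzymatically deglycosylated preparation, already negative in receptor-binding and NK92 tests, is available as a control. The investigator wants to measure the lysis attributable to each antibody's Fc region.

Titrate the deglycosylated preparation at the same doses as the parent in each donor, and subtract lysis in antibody-free cocultures from every curve. Primary effectors are sensitive enough to reveal activity that the earlier tests miss. Removing the glycan may leave an antibody about 200-fold less potent, yet capable of roughly two-fifths of parental lysis at 1 µg/ml. Using it as a blank would then underestimate killing. Evidence across targets is thin, so measure the shift locally, and test any residual lysis with CD16 blockade or F(ab')2 before declaring it Fc-independent.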